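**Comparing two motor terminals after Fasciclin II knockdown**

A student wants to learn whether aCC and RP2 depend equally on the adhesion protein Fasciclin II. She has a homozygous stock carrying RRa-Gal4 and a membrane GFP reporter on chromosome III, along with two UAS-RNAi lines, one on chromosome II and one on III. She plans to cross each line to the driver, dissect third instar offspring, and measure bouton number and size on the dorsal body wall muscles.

The late larval pattern of RRa-Gal4 depends on copy number. One driver-GFP chromosome labels essentially only aCC, on muscle 1, whereas two add RP2, on muscles 2, 9 and 10. A simple outcross could therefore suggest that RP2 does not need the protein when the neuron was hardly targeted.

Call the driver-GFP chromosome D and the RNAi transgene U, and proceed as follows.

1. Reserve D/D × U/U for studying aCC. Score muscle 1, using muscles 9 and 10 as internal staining controls.
2. To reach both neurons with U on chromosome II, build U/U; D/D using double balancers. Cross it to D/D and dissect U/+; D/D larvae.
3. With U on chromosome III, recombine it onto D in females, confirm every transgene, and cross the recombinant to D/D.
4. Follow any remaining balancers with Tubby or fluorescence. Avoid unmarked backcrosses, in which only a quarter of offspring inherit both an unlinked U and two copies of D.
5. Give controls the same driver and reporter dosage as experimental larvae. In homozygotes, muscles 9 and 10 no longer serve as untargeted controls.
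6. Stain a pilot of the final genotype for GFP and HRP at the intended stage and temperature. Look for RP2 posterior to aCC in the nerve cord, and record the fraction of hemisegments labeled on each muscle.
7. Verify knockdown in each neuron separately. Since these muscles receive several inputs, measure only boutons traceable to the cell in question.

The pilot matters because the dosage effect rests on qualitative imaging of one stock, and experience elsewhere is mixed. Homozygosity also doubles the reporter, so an unlabeled RP2 may still have weak Gal4 activity, and one copy can act in both neurons in embryos and first instars. Other insertions, stronger reporters and flip-out systems may differ. Neither warmer rearing nor antibody amplification should replace the second copy without testing.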